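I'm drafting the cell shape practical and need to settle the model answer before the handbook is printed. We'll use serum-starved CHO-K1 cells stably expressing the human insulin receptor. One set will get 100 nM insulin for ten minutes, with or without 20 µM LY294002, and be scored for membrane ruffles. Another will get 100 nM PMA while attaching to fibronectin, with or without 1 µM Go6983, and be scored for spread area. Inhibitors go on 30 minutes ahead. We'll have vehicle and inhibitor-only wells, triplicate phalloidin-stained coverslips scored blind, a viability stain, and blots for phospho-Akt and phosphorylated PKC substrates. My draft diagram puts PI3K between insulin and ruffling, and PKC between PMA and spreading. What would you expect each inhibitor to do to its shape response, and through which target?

Insulin ruffling depends on PIP3 made by class I PI3K, which recruits the exchange factors that activate Rac and drive branched actin growth at the cell edge. LY294002 at 20 µM should suppress most of that PIP3 production. PMA mimics diacylglycerol and activates conventional and novel PKCs, which promote spreading through integrins, and 1 µM Go6983 should inhibit both groups well.

Phalloidin shows any concentration of filamentous actin, so the thickened edge of a retracting cell could pass for a ruffle, and a sick, rounded cell could look like one whose spreading was specifically blocked. Your inhibitor-only wells and viability stain would expose either problem, and neither is likely with such short exposures. Fibronectin also supports spreading without PMA, partly through PKC, so Go6983 alone may reduce area somewhat. Those same wells let students separate this from loss of the extra spreading caused by PMA.

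As for the targets, LY294002 also inhibits mTOR and CK2, and loss of phospho-Akt would not by itself distinguish PI3K from mTOR inhibition. However, ruffling within ten minutes is much more directly explained by PIP3 and Rac, with Akt reporting a parallel branch. PMA also binds proteins such as RasGRPs and chimaerins, but Go6983 acts at the kinase ATP site and leaves that binding intact. Reversal of spreading, together with weaker PKC substrate bands, would therefore point to PKC. I am confident of both directions, though less sure of the size of the spreading effect, since untreated cells catch up with time.

I would keep your diagram and print the practical as planned. The model answer can say that LY294002 is expected to reduce insulin-induced ruffling strongly by inhibiting PI3K, with phospho-Akt falling alongside it, and that Go6983 is expected to reduce PMA-enhanced spreading by inhibiting PKC, bringing area and substrate phosphorylation towards the inhibitor-only values.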